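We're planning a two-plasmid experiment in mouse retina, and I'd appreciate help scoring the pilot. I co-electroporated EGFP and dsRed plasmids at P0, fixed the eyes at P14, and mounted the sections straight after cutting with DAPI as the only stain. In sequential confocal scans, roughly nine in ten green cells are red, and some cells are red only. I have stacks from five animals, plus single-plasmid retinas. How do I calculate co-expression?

You can count directly from these stacks. High overlap needs extra scrutiny when the red signal comes from immunostaining, since some rabbit anti-RFP antibodies bind EGFP and make green-only cells look double-labeled. Your sections received only DAPI, so you are seeing the proteins' own fluorescence and there is no antibody to cross-react.

Set the channel thresholds as usual from your single-plasmid retinas, imaged at the same settings. Identify cell bodies using DAPI, and score each in individual optical sections, because projections can merge tightly packed neighbors. Keep the thresholds and sampling scheme constant across animals.

For each animal, divide the number of double-positive cells by the total number of green cells. Report the five values with their mean and spread. Give the corresponding fraction of red cells too if the next experiment depends on that direction.

Substantial overlap is normal when plasmids are delivered together, and you can read yours as co-expression. State that you measured native fluorescence, which may miss the weakest expressing cells.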